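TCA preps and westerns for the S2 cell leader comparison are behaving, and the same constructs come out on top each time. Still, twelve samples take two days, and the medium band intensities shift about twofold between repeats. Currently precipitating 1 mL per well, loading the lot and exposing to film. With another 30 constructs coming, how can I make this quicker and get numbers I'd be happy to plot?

Drop the TCA and film, and dot blot the medium directly with digital detection. Variable pellet recovery and film's narrow linear range are the likeliest sources of your twofold shifts, followed by transfection efficiency. The stable ranking suggests the comparison itself is sound.

1. Pilot with a strong, a middling and a weak construct. Spin the medium at 300 g for five minutes, then clear it at full speed. Apply twofold dilutions to nitrocellulose, using 2 µL spots by hand or 50 to 100 µL through a vacuum manifold. Include mock-transfected medium to check that background is low.
2. Probe with your existing primary and a fluorescent secondary, or use ECL with a camera imager. Choose two dilutions where signal is proportional to input.
3. Freeze single-use aliquots of a large batch of good medium. Put a dilution series, made in mock medium, on every membrane and read samples against that curve. This is what makes different days comparable.
4. Run all 30 constructs in three independent transfections, with your reference leader on each plate. Keep cell density, DNA amount, any induction and harvest time fixed. Cotransfect a little cytoplasmic luciferase or GFP plasmid to correct for transfection differences.
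5. Plot corrected yield relative to the reference leader on a log axis, showing all three points and the geometric mean.
6. Run westerns of medium and cells for the best five or so, to confirm intact product and see how much is retained.

The whole set should take about half a day from harvested medium, and you can freeze the repeats and blot them together. If scatter persists, compare repeat spots of one sample with separate transfections to see whether it comes from detection or culture.

Serum competes for membrane binding, so if dots are faint, try serum-free medium or a sandwich ELISA. If antibody background is the problem, load 15 to 20 µL of unconcentrated medium on westerns with the same standards.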